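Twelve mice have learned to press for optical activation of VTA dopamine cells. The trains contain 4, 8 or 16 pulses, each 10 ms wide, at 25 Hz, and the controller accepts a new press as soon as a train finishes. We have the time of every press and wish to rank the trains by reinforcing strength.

Suppose the observed rate is R = min(M, V), where M is maximum pressing speed and V is the drive left by the previous train. With no enforced gap, V can exceed M for every train, so all yield R = M.

If V fades over roughly a second, a lockout L of about 1 s after offset drops weak trains below M while strong ones remain near it. Too long a wait lowers them all.

Duration is D = (pulses − 1)/frequency + pulse width, giving 0.13, 0.29 and 0.61 s. Five minutes permits about 300/(D + L) trains, so short trains are more available and scarcity cannot explain their lower rates.

It follows that we should test each train, uncued, in its own session at L = 0, 1, 3, 10 and 0 s, ten minutes each. We then test the within-subject train-by-L interaction on square-root presses from each final five minutes.

The fading time is weakly established and labs conflict, so pilot L. Three seconds can be excessive for mice, yet rats can bridge twenty. Requiring 5–10 presses merits piloting too: ratios can collapse responding, but can also separate trains in rats, at least by frequency.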